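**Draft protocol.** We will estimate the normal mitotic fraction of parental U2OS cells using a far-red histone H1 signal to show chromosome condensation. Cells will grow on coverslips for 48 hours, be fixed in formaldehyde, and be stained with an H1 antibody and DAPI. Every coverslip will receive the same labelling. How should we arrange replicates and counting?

**Comments.** Every sample gets a chromatin probe, and the result will be called normal. That combination can mislead when a probe interferes with an ongoing process. Stable lentiviral H1-Maroon1, for example, can impair U2OS proliferation, and is best deleted from FUCCI-4 when only interphase timing is needed.

Such interference requires living cells. Your antibody arrives after fixation, when no cell can enter or leave mitosis, so ordinary replication will do.

1. Grow at least three independent cultures on different days, at matched density.
2. Fix and stain as drafted.
3. Score about 2,000 cells per culture in randomly chosen fields, since mitoses are uncommon.
4. Calculate one fraction per culture, and report their mean and spread.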